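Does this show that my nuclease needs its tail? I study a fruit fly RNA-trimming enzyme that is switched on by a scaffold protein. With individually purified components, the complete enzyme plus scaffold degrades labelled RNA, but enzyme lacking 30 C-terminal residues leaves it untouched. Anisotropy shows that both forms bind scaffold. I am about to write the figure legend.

Calling the tail essential could mistake a preparation problem for a catalytic requirement. The scaffold may protect freshly made nuclease from aggregation. Complete enzyme may tolerate its late arrival, while tailless enzyme binds but never recovers.

Produce each form in the same cells as the scaffold, purify the complexes free of aggregates, and assay matched enzyme amounts with scaffold at saturation. Cleavage by the tailless complex shows that catalysis doesn't need the tail. A soluble but inactive complex supports your reading. Evidence for this effect is limited, but your present controls cannot exclude it.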